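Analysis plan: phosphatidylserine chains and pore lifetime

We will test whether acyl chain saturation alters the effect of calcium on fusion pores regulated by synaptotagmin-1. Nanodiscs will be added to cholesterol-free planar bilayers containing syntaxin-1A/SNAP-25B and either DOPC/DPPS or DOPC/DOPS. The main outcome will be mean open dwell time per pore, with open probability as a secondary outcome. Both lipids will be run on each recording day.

Rationale. The comparison requires that both groups be prepared identically, and painting cannot provide that because DPPS does not dissolve in n-decane. We take this from practical handling of the lipid, not from quantified solubility. DOPS is not an acceptable surrogate. In cholesterol-free membranes it supports penetration and calcium-dependent pore stabilization by synaptotagmin-1, both of which DPPS largely prevents. We will therefore form all bilayers from dried aqueous suspensions, a procedure that works for these mixtures and SNAREs.

Preparation. Each 80:20 mixture will be suspended in pure water at 30 mM. A 5 µl portion will receive 1 µl of t-SNARE liposomes (approximately 400 µM lipid and 400 nM protein), replacing separate protein delivery. This will be pipetted over the aperture, and the cup will be dried horizontally in a vacuum desiccator for 60 minutes.

The cup will be mounted without delay, and the trans chamber filled with 25 mM HEPES, 10 mM KCl, pH 7.4. Firm pressure on top of the cup will drive buffer through the aperture to clear it. The cis chamber will then receive 25 mM HEPES, 100 mM KCl, and the aperture will be resealed with a fine brush dipped in plain decane.

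Recording. After the bilayer forms, we will exchange the cis buffer and introduce nanodiscs. Currents will be acquired in 0.5 mM BAPTA or 0.5 mM free calcium.

Reporting. Compositions will be stated as starting ratios, because preferential uptake of DOPC by decane may lower the DPPS content of the finished membrane. Effects will not be expressed per mole percent of DPPS.

Primary comparison. We will analyze log mean open time by lipid, calcium condition and their interaction, treating each bilayer as the independent unit. We expect calcium to prolong openings with DOPS and to have much less effect with DPPS. Only bilayers made by drying and resealing, including every DOPS control, will enter this test.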